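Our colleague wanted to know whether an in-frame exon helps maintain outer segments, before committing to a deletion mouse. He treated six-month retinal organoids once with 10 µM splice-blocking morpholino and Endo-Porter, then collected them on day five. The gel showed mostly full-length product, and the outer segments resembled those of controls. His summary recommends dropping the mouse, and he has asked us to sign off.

The decision should wait, because he examined tissue that still had the exon in most transcripts. Day five suits monolayers, but skipping in mature organoids can build over a month, and structural changes may take that long to appear.

He should repeat the experiment at 10 µM with single-dose and weekly arms, age-matched control oligos and recorded medium changes. Each week he should determine 100 × skipped / (skipped + full-length), leaving morphology until week four or later. By then, weekly treatment might remove the exon from over half the transcripts, against about a third for one dose. Those are thinly supported guides, which his gels and qPCR must verify. Raising the concentration is a poor shortcut, since toxicity from around 25 µM could itself damage outer segments.

If the segments shorten, he should measure total mRNA and protein and compare with an all-isoform knockdown before crediting the exon. If they remain normal despite substantial skipping, he can say that partial loss is tolerated over that period, although complete deletion might still matter.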